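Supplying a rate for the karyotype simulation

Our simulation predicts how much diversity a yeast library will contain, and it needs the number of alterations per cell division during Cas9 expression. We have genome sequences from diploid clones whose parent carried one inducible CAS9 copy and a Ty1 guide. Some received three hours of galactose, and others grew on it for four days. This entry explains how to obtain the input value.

Most people would first divide events by generations on galactose, which understates the rate.

1. Exclude the four-day clones from this calculation. Most such survivors have lost CAS9, probably through cutting, so their exposure is unknown.
2. Divide pulse events by pulse clones, assuming one division. This is approximate because Cas9 may linger.
3. Model prolonged induction as killing far more cells while leaving survivors about as altered as pulsed ones, at roughly three events excluding aneuploidy.
4. Compare your two groups, because that plateau has little evidence behind it.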